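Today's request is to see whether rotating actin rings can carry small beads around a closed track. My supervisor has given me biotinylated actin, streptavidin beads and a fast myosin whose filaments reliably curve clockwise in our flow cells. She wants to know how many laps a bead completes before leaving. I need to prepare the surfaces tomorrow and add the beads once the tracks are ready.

Rings form most readily near the density where filaments begin moving together. Packing in more seems to lock them into flow-aligned streams, so extra actin would cost me tracks. I'll start with 2.4 µM, attach it without ATP, wash, and check for about 15 filaments/µm² using labelled count/(area × labelled fraction). Beads can wait until at least ten minutes after ATP. That density is only a guide for biotinylated actin, so I'll inspect one chamber first. If it keeps streaming, I'll recheck the wash and cut the loading.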